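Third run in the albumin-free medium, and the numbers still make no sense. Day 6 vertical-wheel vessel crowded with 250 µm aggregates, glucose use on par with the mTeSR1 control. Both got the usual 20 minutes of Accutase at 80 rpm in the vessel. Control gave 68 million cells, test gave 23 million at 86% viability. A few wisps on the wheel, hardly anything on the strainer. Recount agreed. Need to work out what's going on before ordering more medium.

My best bet is that the cells grew and are lysing during the stirred harvest. Glucose use suggests comparable biomass, the wisps are probably released DNA, and lysed cells escape the viability count. This medium may leave them more sensitive to shear, so shorter digestion alone may not help.

Next run:

1. Before harvest, digest a well-mixed, pelleted 3 mL sample from each vessel in 1 mL Accutase for 20 minutes at 37°C. Flick every five minutes and triturate only at the end.
2. Scale those counts to the culture volume. If only the test harvest falls far short, suspect shear, since enzyme time was equal.
3. Compare slower stirring, gentle tube digests of 5, 10 and 20 minutes, and Pluronic F-68 at several concentrations around 0.1% during culture. None is a proven fix. Quench in medium containing 0.5% BSA, Y-27632 and about 50 U/mL DNase I with magnesium.

If the sample count is also low, count nuclei from directly lysed aggregates, section for cavities and check lactate. Keep mTeSR1 and delay the order until recovery, growth and morphology hold through three vessel-to-vessel passages.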